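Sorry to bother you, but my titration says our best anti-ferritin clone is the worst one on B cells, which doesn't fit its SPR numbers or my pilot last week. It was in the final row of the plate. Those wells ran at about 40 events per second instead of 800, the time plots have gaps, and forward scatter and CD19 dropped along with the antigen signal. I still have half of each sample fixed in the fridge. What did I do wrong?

Probably nothing in your staining was wrong. This looks like a partial clog or air entering the cytometer during the final row. A twentyfold drop in event rate with gaps in the time plot points to unstable flow, and weak ferritin binding wouldn't lower forward scatter and CD19 too. Exclude those wells, and don't count them against the clone.

Your fixed samples should settle it. Run the instrument's cleaning and debubbling routine, check the sheath level, and confirm that beads give steady rates and normal signals. Resuspend the samples well, filter through 35 to 40 µm mesh, and allow comfortably more volume than the sampler draws. Run the affected row first, in tubes if possible, followed by the other clones so that you compare equally fixed material. Do it today or tomorrow, because tandem dyes in particular deteriorate after fixation.

If scatter and CD19 recover, use the rerun for your ranking. If the original wells are empty, the sampler probably drew air, so increase the volume next time. If only that row still looks abnormal with steady flow, its cells were probably lost or damaged during preparation, perhaps by drying, and you should restain fresh ones.

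On future plates, mix periodically, put wash wells between clones, and repeat one control in the first and last wells to reveal any drift.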